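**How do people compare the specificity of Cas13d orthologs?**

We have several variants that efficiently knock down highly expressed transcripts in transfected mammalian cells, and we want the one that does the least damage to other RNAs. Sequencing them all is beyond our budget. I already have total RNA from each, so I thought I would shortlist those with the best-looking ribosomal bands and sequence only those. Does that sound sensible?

**Accepted answer**

That shortlist could eliminate your cleanest variant. Orthologs seem to differ in which bystander RNAs they prefer. For instance, hfCas13d sometimes breaks rRNA despite mild effects on the transcriptome, while DjCas13d can shift hundreds of genes behind a flawless gel.

Shortlist by how well an untargeted fluorescent protein survives. Build every variant into the same reporter vector, each with its own direct repeat. Transfect three or four replicates with a shared spacer against your most abundant target, alongside non-targeting controls. Two days later, record knockdown and fluorescence at fixed exposure.

After background subtraction, express each variant's targeting signal as a fraction of its own control. Favor fractions nearest one at comparable knockdown, and test differences with the enzyme-by-guide interaction in a two-way ANOVA. Check protein levels through a shared tag in control wells, and retest a poor performer at lower dose unless it is already the less abundant one.

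Spend your sequencing money on ties and the final choice. Agreement with RNA-seq rests on little evidence and is established only for overexpressed targets.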